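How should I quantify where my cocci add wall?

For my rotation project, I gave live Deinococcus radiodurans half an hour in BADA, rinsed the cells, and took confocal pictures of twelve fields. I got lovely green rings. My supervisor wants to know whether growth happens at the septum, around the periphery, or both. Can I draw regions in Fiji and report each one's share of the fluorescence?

Best answer: That would miss septal growth, because here BADA leaves septa essentially dark even while they are being built. Repeat with 15 µM Nile Red during the pulse's last 15 minutes. Confirm that septa are red-only, as the evidence is still thin. Photograph newly separated pairs after washing and one doubling later. Compare one starting cell's green wall and red-only septum with the green and red-only lengths around a daughter pair, ignoring its new septum. Provided the label stays in place, added green length means peripheral growth, and added red-only length means septum-derived growth.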